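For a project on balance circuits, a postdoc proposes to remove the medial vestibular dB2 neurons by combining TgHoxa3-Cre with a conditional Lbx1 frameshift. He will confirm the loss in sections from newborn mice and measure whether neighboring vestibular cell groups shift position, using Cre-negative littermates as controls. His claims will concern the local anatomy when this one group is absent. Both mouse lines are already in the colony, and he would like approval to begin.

The decisive check is whether the driver reaches the particular neurons he wants to remove, and it does. TgHoxa3-Cre eliminates medial vestibular dB2 neurons when it drives this mutation, just as MafB-Cre does.

The choice between those lines becomes important when someone uses a negative result to dismiss r5/r6 as a source of cells or a site of gene function. TgHoxa3-Cre recombines only part of r6 at E11.5, and it spares the dB2 group beside the nucleus ambiguus. An exclusion of that kind calls for complete coverage, which MafB-Cre provides.

He is making no such exclusion. His experiment depends on losing one named group, and changing drivers would give him the same loss. It would also produce pups that die within roughly two hours of birth, with no benefit to his question.

He should genotype the litters, examine the pups at delivery, confirm that the group is missing, and compare neighboring cells at matched section levels in mutants and controls. The plan is approved with TgHoxa3-Cre.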